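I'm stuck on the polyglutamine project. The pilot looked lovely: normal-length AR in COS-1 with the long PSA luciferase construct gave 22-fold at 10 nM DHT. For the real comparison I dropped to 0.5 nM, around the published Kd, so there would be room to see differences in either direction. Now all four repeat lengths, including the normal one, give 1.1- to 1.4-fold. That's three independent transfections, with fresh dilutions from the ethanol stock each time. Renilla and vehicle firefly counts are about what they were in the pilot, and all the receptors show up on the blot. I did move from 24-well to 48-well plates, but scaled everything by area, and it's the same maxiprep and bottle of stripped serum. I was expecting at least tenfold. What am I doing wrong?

My best bet is that 0.5 nM is too low for the long PSA promoter. In COS cells it can respond steeply, nearly silent at 1 nM DHT yet strongly induced at 10 nM. This varies between labs, so check with the titration below. The Kd describes binding, and transcription can need far more hormone. Serum proteins also bind DHT and cells metabolize it, so the receptor may see much less than you added. Your pilot only established that 10 nM works, and the unchanged Renilla, background and good blots argue against a transfection problem.

The other candidate is a dosing problem: DHT can be lost to plastic in dilute aqueous intermediates, and fresh dilutions would repeat any calculation or stock error. Check the arithmetic, dilute serially in ethanol, and add 1:1,000 directly to complete medium.

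Next, run normal-length AR with vehicle and 0.5, 1, 2, 3, 5, 10, 30 and 100 nM DHT in 48-well plates, plus vehicle and 10 nM in the original 24-well format. If possible, run a tandem-element reporter such as GRE2-TATA-luc alongside. If 10 nM works in both formats and 0.5 nM stays flat, it's the dose, and a tandem reporter response at 0.5 nM points to the promoter as the reason. If 0.5 nM now works on PSA, it was the dilutions. If only the 24-well plate responds, go back to it, and if neither does, make a new DHT stock.

Then compare repeat lengths at your measured EC50 and a saturating dose. If the curve sits far to the right and you need low doses, use the tandem reporter, or try 2% stripped serum and replenish DHT midway. Polyglutamine effects are often modest, so keep AR plasmid low and check that receptor levels are comparable.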